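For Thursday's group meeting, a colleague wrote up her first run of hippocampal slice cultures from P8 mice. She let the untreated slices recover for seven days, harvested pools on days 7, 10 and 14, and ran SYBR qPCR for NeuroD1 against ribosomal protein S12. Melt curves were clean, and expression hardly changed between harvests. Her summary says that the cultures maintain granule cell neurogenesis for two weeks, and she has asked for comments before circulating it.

The summary would declare neurogenesis intact in slices that have probably lost about 90% of it. Although NeuroD1 identifies differentiating progenitors in the animal, its bulk mRNA can stay close to the starting value through two weeks of culture while granule cell production collapses. Perhaps maturing cells fail to turn it off, but that idea is untested. Nor can she count on glial growth to dilute the signal.

I suggest repeating the run as follows.

First, change the target to DCX, with Hes5 alongside if there is enough RNA. An earlier baseline alone would not fix the NeuroD1 result.

Second, use freshly cut slices as day 0, followed by harvests around days 1, 3, 7 and 15. Each sample should contain four to six slices. Starting on day 7 could make even DCX look nearly flat.

Third, subtract the S12 Ct from the target Ct to obtain ΔCt, and compute percent of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt). She should expect both genes to roughly halve within three days and end near 20–30%. Those values understate the neuronal loss and should be labeled as expression only. They rest on little evidence and may differ in her medium.

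Fourth, test the markers against sister cultures. She should pulse BrdU for 48 hours starting on day 0 or day 7, wait another 14 days, and count BrdU/Prox1 double-labeled cells per dentate area. Daily POMC-eGFP imaging, with fixed exposure and background subtraction, is an alternative. Any gene that stays flat while these decline should be discarded.

Fifth, examine fresh age-matched tissue for developmental decline, activated caspase-3 for dying progenitors and, if she images, previously unimaged slices for bleaching.

Finally, any future treatment needs its own marker validation, with apparent rescue confirmed by counting new cells. For now, she can say only that NeuroD1 mRNA was stable from day 7 to day 14.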